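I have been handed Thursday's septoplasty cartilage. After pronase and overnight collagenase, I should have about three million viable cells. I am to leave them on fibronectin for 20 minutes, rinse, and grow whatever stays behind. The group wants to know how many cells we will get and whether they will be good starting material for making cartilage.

A quick estimate from articular figures or progenitor markers would fall far short. I should expect about half to attach: 0.55 × 3 million, or 1.65 million. Once cultured, they will probably resemble unattached and unsorted cells in stem cell markers and growth, and they have shown no matrix advantage over unsorted cells. Findings conflict on collagen expression and on whether unattached cells are multipotent. I will therefore keep all three populations and compare matrix, collagens I and II, and differentiation at one passage. Other laboratories report mixed results, so I will check yield and performance across several donors.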